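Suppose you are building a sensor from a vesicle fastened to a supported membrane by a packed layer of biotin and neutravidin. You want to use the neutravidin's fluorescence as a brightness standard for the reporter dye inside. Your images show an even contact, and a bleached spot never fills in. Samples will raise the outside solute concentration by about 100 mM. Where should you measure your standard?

You might say anywhere, since nothing moves. But bleaching tests only diffusion. Your sample will raise water blisters, which stretch bonds and shove them aside intact. A reference spot under a blister goes dark, and your ratio shoots up. Packing the bonds tightly keeps these holes small and peripheral, but they still empty. So integrate the background-subtracted signal over the entire contact, following its outline as it expands, and read it early. That total should hold, apart from bleaching. The evidence is modest, so test it with a blank of the same osmolarity as your samples.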